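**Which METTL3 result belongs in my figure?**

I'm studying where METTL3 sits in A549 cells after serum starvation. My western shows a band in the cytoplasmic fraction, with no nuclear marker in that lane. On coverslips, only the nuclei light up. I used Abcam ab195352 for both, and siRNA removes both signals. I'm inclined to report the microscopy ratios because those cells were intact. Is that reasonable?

**Best answer:** This pattern arises because ab195352 recognizes both METTL3 pools once denatured, yet mainly the nuclear one in fixed cells. An siRNA control cannot flag protein that was never stained. Your ratios are probably inflated, and reprocessing won't repair them.

Redo the coverslips with Proteintech 15073-1-AP, keeping the siRNA control. Check that cytoplasmic staining tracks your fractions across conditions and, ideally, the tag signal from tagged METTL3. That check is worthwhile because only one lab's evidence underlies this advice. Until then, report the fractionation.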